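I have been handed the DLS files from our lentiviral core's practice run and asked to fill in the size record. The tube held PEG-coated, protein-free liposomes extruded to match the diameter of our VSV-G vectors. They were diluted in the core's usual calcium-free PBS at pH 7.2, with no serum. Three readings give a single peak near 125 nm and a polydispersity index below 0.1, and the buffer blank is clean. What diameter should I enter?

A hasty note from me might flag this run as unreliable just because the buffer lacks serum. That worry belongs to VSV-G lentiviral vectors, which can gather into 400-500 nm clusters when there is little serum protein per virion, apparently through their envelope glycans. These are PEG-coated liposomes with no viral glycoprotein, so that cause is absent. Adding serum would only introduce background scattering. I will inspect the correlation curves as usual, average the three readings, and enter about 125 nm as the hydrodynamic diameter, along with the polydispersity index.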